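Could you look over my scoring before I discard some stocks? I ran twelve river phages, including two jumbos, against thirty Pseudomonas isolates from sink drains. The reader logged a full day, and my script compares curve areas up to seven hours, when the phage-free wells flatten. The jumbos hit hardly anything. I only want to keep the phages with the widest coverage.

Your script stops when the controls flatten, but certain jumbo phages only lyse cultures after that, so they would look inactive. Yours may or may not do this, and your existing files can tell you. Recompute infected area divided by matching control area over 0–24 hours for all twelve phages. Count ratios below 0.8 as hits, after checking that control scatter stays clear of that line. List speed separately, as the time the cumulative ratio first passes below 0.8. Plot every pair whose verdict changes, and keep late lysers that add coverage.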